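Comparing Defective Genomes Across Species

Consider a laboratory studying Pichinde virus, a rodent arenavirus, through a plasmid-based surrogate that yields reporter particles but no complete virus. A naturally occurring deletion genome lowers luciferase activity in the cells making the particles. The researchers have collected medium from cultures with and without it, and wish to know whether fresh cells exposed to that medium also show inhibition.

Light in recipient cells arises when nucleoprotein and polymerase copy and transcribe the delivered reporter genome. Deletion genomes probably compete for these proteins, so supplying extra can increase brightness while concealing interference. Use untransfected recipients as the primary readout, provided their control signal exceeds the background from polymerase-free producers and falls with dilution. Test supplemented recipients alongside, and divide deletion signal by control signal within each set. Inhibition seen only without supplementation indicates masking. This behavior is known from Tacaribe virus and needs checking in other species.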